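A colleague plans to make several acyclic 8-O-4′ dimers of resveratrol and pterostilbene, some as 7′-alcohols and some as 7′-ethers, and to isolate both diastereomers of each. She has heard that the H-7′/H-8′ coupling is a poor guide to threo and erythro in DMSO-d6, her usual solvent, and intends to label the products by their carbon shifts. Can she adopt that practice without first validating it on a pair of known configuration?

Yes. These are the compounds the carbon comparison is meant for. In DMSO-d6, both diastereomers show a coupling of about 6–7 Hz, whether they are alcohols or ethers, so she is right to set it aside.

What matters most is comparing like with like. Each compound must be judged against its own diastereomer, with the same 7′ substituent, recorded in DMSO-d6 under identical conditions and referencing. The partners differ by roughly 0.5–1 ppm at C-7′ and C-8′, and literature precedent makes the one that is downfield at both positions threo. Fixed cut-offs will not serve, because an offset between spectra can equal the whole difference.

Her routine should also include proton spectra in acetone-d6. The resveratrol-derived alcohols separate there, with threo near 7 Hz and erythro near 6 Hz. Her ethers and pterostilbene-containing alcohols deserve the same quick run, although their couplings may stay together. Any pair that ties or disagrees keeps a tentative label while she seeks an authentic standard or crystal structure. She should go ahead with the carbon assignments and add the acetone run.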